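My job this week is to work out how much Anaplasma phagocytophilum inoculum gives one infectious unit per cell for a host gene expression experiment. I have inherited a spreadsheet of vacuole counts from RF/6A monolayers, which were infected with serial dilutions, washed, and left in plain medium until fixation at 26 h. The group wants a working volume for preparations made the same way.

Volume is cell number divided by titer, but this titer could make me overdose roughly fourfold. From about 18 h, primary vacuoles discharge and secondary ones form, and no fixed multiplier undoes that. I will titer a fresh preparation, blocking release with 105 µM chloramphenicol from 16 h until fixation at 24 h. My titer will be vacuoles per well times fold dilution, divided by milliliters inoculated. That timing is known for only one strain, so I will check that vacuoles remain full and perinuclear before recommending a volume.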